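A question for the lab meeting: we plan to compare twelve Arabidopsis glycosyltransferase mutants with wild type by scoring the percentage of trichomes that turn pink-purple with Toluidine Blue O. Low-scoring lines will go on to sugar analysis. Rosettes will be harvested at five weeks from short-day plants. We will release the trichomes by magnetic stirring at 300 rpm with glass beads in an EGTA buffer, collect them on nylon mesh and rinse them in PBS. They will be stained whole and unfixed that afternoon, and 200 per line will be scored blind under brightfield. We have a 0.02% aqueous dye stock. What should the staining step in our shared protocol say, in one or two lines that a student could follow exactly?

Think about what the dye has to do. Toluidine Blue is a cation that turns pink-purple when it stacks on acidic polymers such as pectin. EGTA removes calcium and should free binding sites, whereas leftover PBS supplies competing salt, so a water rinse belongs before staining.

Is the stock strong enough? At 0.02%, one millilitre holds about 650 nanomoles. If a trichome has roughly a tenth of a nanomole of acidic groups, a thousand trichomes need about 100 nanomoles. The undiluted stock is sufficient, but a large dilution could make colour depend on the size of the harvest.

Now the dye must reach the wall. A whole, unfixed trichome is covered by a waxy cuticle that resists charged molecules, leaving the broken base and any scratches as the easy entrances. Free dye would diffuse along a few hundred micrometres in minutes. However, the wall can bind hundreds of times more dye than the cell's volume of solution contains, so a front advancing from the base could take many hours.

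A quick aqueous dip therefore risks colouring mainly bases and damaged cells, and the score would reflect bead damage more than pectin. Entry through the sides involves only a few micrometres of wall, so even a modest improvement in wetting and cuticle permeability should help. That favours mild detergent and a longer incubation.

Counting noise is a smaller worry, since 200 trichomes give a standard error of at most about 3.5 percentage points. Harvest age is shared across lines, and blind scoring handles observer bias.

I would write: “Rinse about 1,000 trichomes twice in water, then rock in 1 mL of undiluted 0.02% Toluidine Blue O containing 0.1% Triton X-100 for 60 minutes at room temperature. Rinse twice in water, mount in water and score immediately.” Try it once on spare wild type beforehand to confirm that undamaged branches turn pink-purple. I am confident about the dye amount, but only moderately sure that this gives enough penetration.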